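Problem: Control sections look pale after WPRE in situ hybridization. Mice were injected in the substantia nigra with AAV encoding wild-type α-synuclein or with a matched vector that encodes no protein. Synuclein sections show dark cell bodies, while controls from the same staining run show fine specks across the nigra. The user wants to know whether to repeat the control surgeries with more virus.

Keep the dose, and judge delivery by spread. RNA lacking an open reading frame tends to remain faint and punctate, probably through nuclear retention or faster decay. Coding RNA fills cells and can stain more strongly even at lower doses and after neuron loss. Set detection against uninjected tissue to catch single specks, outline the territory containing labeled cells across sections, and divide its area within the nigra by total nigral area. Broad coverage suggests successful delivery. Evidence is limited, so confirm equal delivery by measuring tissue vector DNA before degeneration.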